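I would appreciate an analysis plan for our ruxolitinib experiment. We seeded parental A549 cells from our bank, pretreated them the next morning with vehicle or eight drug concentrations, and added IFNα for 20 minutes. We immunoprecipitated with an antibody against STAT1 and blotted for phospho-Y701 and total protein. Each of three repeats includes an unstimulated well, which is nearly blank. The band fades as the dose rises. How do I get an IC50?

Phospho-Y701 tells you that a kinase has acted on STAT1, and how well it tracks the receptor can depend on STAT1 abundance. Transient overexpression sometimes produces phosphorylation without interferon signaling, leaving a floor that understates the response. Support for this is limited and labs differ for unknown reasons, so plasmid users should check untreated and receptor-knockout cells. You precipitated the native protein from parental cells, so that source of background is absent and a standard fit is appropriate.

1. Quantify unsaturated bands and calculate R = phospho-Y701 / total STAT1, which corrects for uneven recovery on the beads.
2. Within each repeat, calculate percent response = 100 × (R with drug − R unstimulated) / (R with IFNα and vehicle − R unstimulated).
3. Fit a four-parameter logistic curve against log concentration, checking that your doses reach both plateaus.
4. Report the geometric mean of the three IC50 values and their range.

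State the IFNα dose and timing alongside the result. The samples you already have are the right ones for this analysis.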